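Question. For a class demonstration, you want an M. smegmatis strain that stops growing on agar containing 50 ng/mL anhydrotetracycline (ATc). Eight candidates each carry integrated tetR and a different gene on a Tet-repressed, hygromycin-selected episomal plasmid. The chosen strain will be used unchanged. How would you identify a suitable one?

Model answer. One input strength will judge every candidate, which can conceal those with higher requirements. The membrane-linking complex CORVET, for instance, looks inactive on vesicles containing only the customary amount of a signalling lipid. Similarly, ATc may relieve repression incompletely, so some inhibitors show up only by transforming TetR-free cells very poorly.

That error requires reading a negative as evidence about stronger expression, and no such inference is made here. The test conditions are the conditions of use, so a strain that keeps growing really is unsuitable. Spot tenfold dilutions on selective agar with and without 50 ng/mL ATc, beside an empty-vector control. Choose a strain that grows normally uninduced and reproducibly fails when induced.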